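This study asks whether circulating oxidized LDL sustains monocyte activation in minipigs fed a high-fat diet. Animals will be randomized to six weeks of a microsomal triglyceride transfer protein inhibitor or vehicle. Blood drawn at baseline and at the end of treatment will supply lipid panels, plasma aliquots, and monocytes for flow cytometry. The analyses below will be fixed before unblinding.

The criterion for depletion will be a fall in oxidized LDL (oxLDL) per mL of plasma relative to vehicle. Its cutoff will be set from assay precision and variation among pilot vehicle animals.

Cholesterol will document drug action only. Relative oxLDL approximates relative LDL multiplied by relative oxidation per unit of LDL, so doubled oxidation would cancel a halving of LDL. Evidence for such cancellation is sparse and confined to brief dosing in mice, so we will determine both terms here.

Samples will receive EDTA and antioxidants at collection. Equal plasma volumes will be immunoassayed for oxidized phospholipids (antibody E06) and apoB, with native and oxidized LDL standards. E06/apoB will be a secondary measure of oxidation per particle. For confirmation, we will measure 8-isoprostane in gel-filtered LDL at equal protein and calculate the product above.

If the criterion is missed, unchanged monocyte activation will be reported as inconclusive about oxLDL, however far cholesterol falls. A follow-up will then combine LDL lowering with an intervention against oxidation, with controls for each.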